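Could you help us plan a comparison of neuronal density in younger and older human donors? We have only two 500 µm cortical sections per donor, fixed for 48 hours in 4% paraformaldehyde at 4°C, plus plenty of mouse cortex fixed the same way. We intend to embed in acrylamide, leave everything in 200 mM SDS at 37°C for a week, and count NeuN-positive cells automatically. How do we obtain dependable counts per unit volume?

The most valuable change is to shorten that week. At this thickness, temperature and SDS concentration, expect labeling to peak with one to two days of clearing and to extend less far with three, probably because the detergent harms epitopes. Your counter would report unstained interior neurons as absent, even in perfectly transparent tissue. This has not held uniformly across laboratories, so establish it locally before using donor material.

First, let the mouse cortex stand in, preparing it exactly as you will the human samples. Embed 500 µm sections from three animals in 4% acrylamide with no added paraformaldehyde, which would weaken NeuN labeling. Assign pieces from every animal to 24, 48 or 72 hours at 37°C in 200 mM SDS containing 20 mM each of sodium borate and sodium sulfite, pH 8.5–9.

Second, give all pieces a day's wash in PBS with 0.2% Triton X-100, finishing with an hour at 50°C. Incubate with conjugated anti-NeuN at 5 µg/mL and room temperature for only 18–24 hours, to bring out differences in reach.

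Third, scan from face to face without changing the microscope settings. Segment the neurons in every optical plane, and take their mean intensity minus that of the remaining pixels. Record the peak value and the depth at which half of it remains. Select a duration that does well on both, since losing epitopes can let antibody travel further while labeling weakly.

Fourth, try that duration on a small, full-thickness human piece with three days of staining. Recheck antibody specificity and make sure that central neurons are labeled. Any long-fixed specimens you add later will need their own timing test.

Finally, process the donors alike and divide counts by sampled volume within matched cortical layers. Plot density against imaging depth for each donor, and investigate any central dip before interpreting an age difference.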